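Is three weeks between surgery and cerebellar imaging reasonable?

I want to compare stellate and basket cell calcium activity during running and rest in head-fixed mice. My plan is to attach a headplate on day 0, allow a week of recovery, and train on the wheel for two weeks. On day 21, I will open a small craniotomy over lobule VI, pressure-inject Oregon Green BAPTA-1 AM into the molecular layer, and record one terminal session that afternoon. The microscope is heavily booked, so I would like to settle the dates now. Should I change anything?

Best answer: Your dates are reasonable, so book them.

A three-week delay causes trouble when these interneurons spend it making indicator from a nearby viral injection. With AAV-hSyn-D3cpv, they can be bright by days 3–4 and usable only until about day 6, or about day 12 with mannitol. In that preparation, you would train first and schedule the recordings backward from the expected damage.

Your indicator is a synthetic dye that goes in on the day of recording. During the preceding three weeks, the cells contain neither virus nor indicator, so that deadline does not apply. You have no reason to shorten training or add mannitol to delay expression damage. Proceed in the usual way:

1. Attach the headplate on day 0, leaving access to lobule VI. Provide the analgesia and monitoring in your approved protocol.
2. Allow the week of recovery, and begin gentle handling once the mouse is well.
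3. Increase head-fixed time gradually over the next two weeks, until the mouse both runs and rests calmly. You need plenty of each for your comparison.
4. On day 21, prepare fresh dye solution and make the craniotomy under anaesthesia. Keep the surface moist and avoid large vessels.
5. Inject the dye at low pressure, then stabilize the opening with agarose and a coverslip.
6. Allow about an hour for loading, and make sure the mouse has fully recovered from anaesthesia before collecting behavioural data.
7. Record fluorescence and wheel speed together, using the lowest laser power that gives a clear signal. Finish within a few hours, because dye labelling deteriorates over time.
8. Take a stack to confirm the cells' positions in the molecular layer. Correct for motion, account for neuropil contamination, and compare running with rest within each cell, treating mice as your independent replicates.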